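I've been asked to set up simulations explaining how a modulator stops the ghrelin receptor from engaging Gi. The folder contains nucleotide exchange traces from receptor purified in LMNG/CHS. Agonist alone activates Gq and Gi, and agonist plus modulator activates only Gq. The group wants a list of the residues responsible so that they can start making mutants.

I would be simulating a receptor in a bilayer to explain something seen only in detergent. Micelles can cost a receptor one partner under one ligand condition, and a healthy Gq trace doesn't exclude that. I could easily find plausible residues for an effect that never occurs in membranes.

So my first request goes to the bench. I need the same prep in lipid, and 12% DMPC:CHAPSO bicelles at 2.8:1 are a reasonable start. I'll ask for Gq and Gi with nothing added, agonist, modulator and both, at saturation, alongside the detergent samples and cool enough to preserve binding. I'll apply Dunnett's test separately in each environment against its unliganded baseline.

If Gi comes back with both ligands, I'll report that the loss depends on the environment and shelve the mutant list. If it doesn't, I'll want the combination tested in cells, using inhibition of forskolin-stimulated cAMP for Gi and IP1 for Gq. Persistence there would justify modeling. The precedent for lipid rescue is slim, so I shouldn't prejudge the answer.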